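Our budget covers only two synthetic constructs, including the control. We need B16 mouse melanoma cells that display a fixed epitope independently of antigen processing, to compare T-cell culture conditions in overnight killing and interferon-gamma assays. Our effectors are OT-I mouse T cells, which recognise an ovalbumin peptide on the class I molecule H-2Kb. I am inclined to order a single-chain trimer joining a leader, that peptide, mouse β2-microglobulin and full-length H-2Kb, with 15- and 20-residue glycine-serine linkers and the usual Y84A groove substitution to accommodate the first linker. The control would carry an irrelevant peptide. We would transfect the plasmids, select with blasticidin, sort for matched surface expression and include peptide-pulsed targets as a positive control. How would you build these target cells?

The leader will deliver the trimer into the endoplasmic reticulum and be cleaved off, leaving the peptide tethered beside its groove. Neither the proteasome nor the peptide transporter is needed, so B16's weak antigen processing should not limit display. Y84A opens the end of the groove for the linker, and OT-I cells recognise this format. The heavy chain also retains its mouse α3 domain, so CD8 can bind.

Could the epitope be lost at the surface? A linked peptide can be displaced, but this one binds H-2Kb tightly, the tether favours rebinding, and fresh trimers will keep arriving overnight. Since OT-I cells respond to very few complexes, modest losses should hardly matter. Some trimer will also be degraded, and its peptide could reach endogenous H-2Kb. That would add a little of the same epitope to cells already displaying plenty, while controls in separate wells would remain negative.

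Interferon-gamma released during the assay will raise endogenous H-2Kb and PD-L1. Extra H-2Kb carrying self peptides should not provoke appreciable killing, and the irrelevant trimer would reveal any such background. Nor should endogenous H-2Kb spoil expression matching, because sorting happens beforehand, when B16 displays little of it. PD-L1 could dampen responses, but that feedback belongs to any B16 target, however the antigen is supplied.

Finally, abundant epitope might conceal small differences in T-cell sensitivity. That would matter for measuring activation thresholds, but the aim here is to compare killing and cytokine output against a fixed stimulus. Every culture condition meets the same sorted line, so differences in those capacities should still show, and pulsed targets provide an independent check that the effectors work.

I would build the cells as proposed, spending the two constructs on the ovalbumin Y84A trimer and its counterpart with an irrelevant H-2Kb-binding peptide, then selecting with blasticidin and sorting for matched expression. I am fairly confident they will serve this comparison well.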